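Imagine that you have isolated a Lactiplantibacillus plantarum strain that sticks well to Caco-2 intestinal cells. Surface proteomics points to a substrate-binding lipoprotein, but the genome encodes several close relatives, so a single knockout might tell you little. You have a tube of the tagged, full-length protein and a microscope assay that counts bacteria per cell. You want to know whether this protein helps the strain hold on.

Most of you would add the protein and wait for the counts to drop. But think of double-sided tape. If one end grips the Caco-2 cell and the other reattaches to a bacterium, you have supplied extra anchors. Adhesion can climb tenfold or more, and you reject a real adhesin. Raising the dose may only worsen matters.

So build a competitor with one sticky side. Use flow cytometry, with antibody-only controls, to test binding to each partner separately. If both stain, consult the predicted structure, remove the N-terminal region and keep the substrate-binding domain. Now comes the step that matters most: test again. Host binding must survive, and bacterial binding must fall to background, since even a weak grip can bridge.

Give parallel wells the fragment, the complete protein or an unrelated protein, together with bacteria, for one hour. Begin at 0.1–10 µg/ml and extend until the fragment saturates the cells. R is bacteria per cell divided by the unrelated control, and percent inhibition is 100 × (1 − R). If the complete protein raises adhesion while the fragment lowers it, you have evidence for both bridging and a role in attachment.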